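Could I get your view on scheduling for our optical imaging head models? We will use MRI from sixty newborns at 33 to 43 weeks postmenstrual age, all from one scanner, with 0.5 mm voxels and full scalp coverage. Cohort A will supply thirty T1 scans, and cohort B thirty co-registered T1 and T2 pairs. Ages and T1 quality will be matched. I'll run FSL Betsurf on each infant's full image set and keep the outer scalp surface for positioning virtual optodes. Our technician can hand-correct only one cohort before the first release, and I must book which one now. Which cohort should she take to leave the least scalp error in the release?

With thirty infants per cohort and matched ages, scanner and T1 quality, the choice rests on what adding T2 does to the outer scalp surface. Your technician should take whichever cohort starts with more error. It is tempting to assume that is A because it has less information, but the main benefit of T2 in Betsurf is separating skull from cerebrospinal fluid, and you are discarding the skull surfaces.

For your boundary, T1 already supplies a large step from air to bright subcutaneous fat. A newborn's scalp is roughly two to four millimetres thick, or four to eight of your voxels, so the edge should be resolved even if it is tighter in the youngest infants. Full coverage removes truncation as a concern. That leaves little for a second contrast to improve.

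There is more room for it to do harm. Betsurf searches intensity profiles running outward from the brain, using thresholds and rules designed for adult heads. On neonatal T2, the watery brain and fluid form by far the largest bright pool and dominate the intensity range, while the thin scalp is comparatively dim and the skull spans only a few voxels. Rules that draw on that image risk treating scalp as background or accepting a deeper edge. Because you will run each infant's full image set, only B is exposed to this.

Residual misregistration also affects only B, although it should be around a voxel and would not decide the matter alone. Small head size and T1 motion affect both groups equally. I am therefore weighing a likely gain from T2 of a fraction of a millimetre against a possible inward error of a few millimetres.

Book her for cohort B. The T1 alone should define the outer scalp adequately, while including neonatal T2 risks pulling that surface inward. I am only moderately confident, since this follows from the tissue contrast and the method's adult assumptions, and is not a failure demonstrated in your scans.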